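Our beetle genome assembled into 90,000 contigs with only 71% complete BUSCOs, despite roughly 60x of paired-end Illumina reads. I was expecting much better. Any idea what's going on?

Most likely you've hit the limit of short reads on a heterozygous, repetitive genome, and this is a fairly ordinary result for a beetle. The assembler breaks contigs wherever haplotypes diverge or repeats outspan the inserts, splitting genes as it goes. Pooling individuals makes it worse, and more Illumina coverage will barely help.

Start with a 21-mer spectrum in GenomeScope. A large peak at half the main depth, heterozygosity above about 1%, and an oversized assembly or many duplicated BUSCOs point to separate haplotypes. In that case, try Platanus-allee, or run Redundans on the current assembly. A large high-copy fraction and an undersized assembly point instead to repeats, which need long reads.

The same plot checks your real coverage. If the homozygous peak is far below about 45 to 50x, the genome may be bigger than you assumed, or many reads may come from something else. Run BlobToolKit to look for gut contents, microbes and symbionts, then remove clear contaminants and reassemble. Check adapters, duplication and insert sizes with fastp too, since heavily overlapping pairs add little linking information.

Look at the remaining 29% of BUSCOs as well. If they are mostly fragmented, the genes are there in pieces. If they are mostly missing, map the reads back and check k-mer completeness with Merqury to see whether sequence was lost in assembly or length filtering.

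For a reference genome, I'd put the next money into about 30 to 40x PacBio HiFi from one fresh or flash-frozen beetle with the gut removed. Assemble with hifiasm, purge leftover duplicates, and add Hi-C if you need chromosomes. That commonly gives over 95% complete BUSCOs. Tiny beetles may need an amplified low-input prep, while Nanopore is a good alternative if you have plenty of long DNA.

If you only need genes or phylogenetic markers, the cleaned assembly plus RNA-seq may be enough, though I wouldn't trust it for gene family counts or gene losses.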